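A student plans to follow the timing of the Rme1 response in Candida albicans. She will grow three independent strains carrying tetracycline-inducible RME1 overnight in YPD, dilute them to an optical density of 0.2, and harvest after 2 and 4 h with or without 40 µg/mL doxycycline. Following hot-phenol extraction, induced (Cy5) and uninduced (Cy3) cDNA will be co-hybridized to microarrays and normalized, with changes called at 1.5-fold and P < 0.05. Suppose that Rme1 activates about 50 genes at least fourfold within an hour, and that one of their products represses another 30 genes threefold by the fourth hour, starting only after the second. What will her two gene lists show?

Let's follow a cell out of the overnight culture. It lands in fresh YPD, senses glucose, rebuilds its ribosomes and resumes budding. That is a large transcriptional upheaval, but its uninduced partner goes through it too, so it cancels when we compare matched times. Starting at an optical density of 0.2, we expect roughly two or three doublings by 4 h, leaving both cultures growing with nutrients to spare.

Only the induced cell meets doxycycline, so we should ask whether it responds to the drug itself. Doxycycline can bind iron and interfere with mitochondrial translation, and this comparison would not cancel such effects. To obscure the predicted pattern, though, it would have to shift dozens of genes beyond 1.5-fold or counteract threefold and fourfold responses. Its main target is the bacterial ribosome, and 40 µg/mL is an ordinary induction dose that Candida tolerates well. Over a few hours in rich medium, we might get a few extra genes, but a takeover of the lists is unlikely. A parental strain treated with doxycycline would identify those extras.

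Meanwhile, our cell makes Rme1 and raises the 50 target transcripts within the first hour. At the 2 h harvest they are high, and repression has not yet begun. Doxycycline remains present, so Rme1 keeps driving them while the repressor takes effect. By 4 h the other 30 transcripts have fallen to a third of their control level, comfortably past the cutoff. Changing only about 80 of some 6,000 genes will hardly disturb normalization.

We should therefore see about 50 upregulated genes at 2 h, with Cy5/Cy3 ratios around four or more, and essentially none of the 30 repressed genes. At 4 h we should see those same 50 plus about 30 downregulated genes, with ratios near 0.33, making roughly 80 in all, give or take a few missed or stray calls.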